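RNase digestion is meant to reveal whether proteins are linked through RNA: cut the link, and they separate. Yet I read that some particles withstand heavy doses at ordinary salt concentration and come apart at high salt, which probably unpacks them. A negative result may thus reflect only how well a target is shielded.

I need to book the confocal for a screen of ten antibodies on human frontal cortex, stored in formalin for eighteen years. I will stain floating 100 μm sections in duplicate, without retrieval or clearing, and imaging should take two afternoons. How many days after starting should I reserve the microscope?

The date depends on how long reagents take to reach buried targets. My epitopes sit within cross-linked tissue much as that RNA sits within its particle. If I allow for just one 72-hour incubation, some good antibodies may stain only the edges, and I will cross them off. The salt trick gives me no recipe. In this tissue, renewed primary often helps, probably by offsetting depletion or sluggish diffusion.

So I need 18–24 hours of ultraviolet light to cut autofluorescence, followed by permeabilization and blocking. Three 72-hour rounds of fresh primary, at the normal 1:200 and 4 °C, add nine days. Washes and two 2-hour rounds of secondary take most of another. I will book for days twelve and thirteen, and reject no antibody before its third round.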